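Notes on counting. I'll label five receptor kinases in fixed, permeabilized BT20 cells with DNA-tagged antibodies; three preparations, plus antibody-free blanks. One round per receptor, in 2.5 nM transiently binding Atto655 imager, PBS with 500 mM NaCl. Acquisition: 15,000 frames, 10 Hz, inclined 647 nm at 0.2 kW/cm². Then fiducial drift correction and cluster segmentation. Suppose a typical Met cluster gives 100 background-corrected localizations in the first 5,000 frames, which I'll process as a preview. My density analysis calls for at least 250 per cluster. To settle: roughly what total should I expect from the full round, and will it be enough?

My preview covers a third of the 25-minute round, so the question is whether the localization rate holds steady. I could worry about bleaching under continuous illumination, but each imager binds only briefly and is replaced from a vast, mostly unilluminated reservoir. Bleaching may shorten individual binding events, but it does so equally early and late, and my preview already includes that loss.

Photodamage to the docking strands could accumulate, because they stay put. How much would matter? To finish below 250, each block of 5,000 frames would have to yield about 18% less than the one before, giving roughly 100, 82 and 67. That would be a steep decline for Atto655 at a modest 0.2 kW/cm², and I expect much less.

So I expect about 300 localizations for a typical Met cluster, which clears my requirement of 250 by about 20%. Binding is stochastic and clusters differ in size, so some individual clusters will fall short, but 15,000 frames should be enough for the typical one.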